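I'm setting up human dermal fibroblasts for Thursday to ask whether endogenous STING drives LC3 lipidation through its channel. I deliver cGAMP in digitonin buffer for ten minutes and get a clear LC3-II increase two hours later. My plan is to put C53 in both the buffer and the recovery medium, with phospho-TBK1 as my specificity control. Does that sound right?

Leave C53 out of both solutions initially. Early exposure can stall STING before the Golgi, which alone could eliminate lipidation, and stalled STING still activates TBK1. Use a STING/GM130 staining time course to find peak Golgi arrival, probably 30–60 minutes after cGAMP. Add C53 then, before LC3 puncta develop, and keep it on until your two-hour harvest. Check confocal coverslips for passage into and out of the Golgi, since lost lipidation supports channel dependence only if transport continues. Reports of stalling are mixed, so image a co-treated well too.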